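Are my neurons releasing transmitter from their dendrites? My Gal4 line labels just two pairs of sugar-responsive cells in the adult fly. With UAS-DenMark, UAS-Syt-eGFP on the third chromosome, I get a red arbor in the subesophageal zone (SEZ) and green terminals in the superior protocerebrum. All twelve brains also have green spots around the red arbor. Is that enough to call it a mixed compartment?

Green SEZ spots can come from real terminals or from the reporter itself, apparently independently of Gal4. All twelve brains share that reporter, so neither consistency nor a sparse driver distinguishes the two. Evidence for the artifact is thin, so test your stock: cross it to flies lacking Gal4, and stain and image the progeny identically alongside yours. Accept only spots that follow your cells' branches in single sections and clearly exceed those controls. Meanwhile, report probable SEZ input and protocerebral output, and state that the spots remain uninterpreted because they may be background.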